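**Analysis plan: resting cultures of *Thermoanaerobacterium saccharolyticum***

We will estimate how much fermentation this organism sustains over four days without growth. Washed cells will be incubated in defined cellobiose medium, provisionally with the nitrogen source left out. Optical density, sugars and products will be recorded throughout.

Washed wild-type *Clostridium thermocellum* deprived of nitrogen stops fermenting after about a day, leaving roughly half the sugar, in defined medium with 5 g/L cellobiose at 55 °C. Sulfur limitation arrests that species while fermentation continues. Neither behavior can be assumed for our organism, so a pilot will select the method.

One culture will be washed free of nitrogen and sulfur sources and split between nitrogen-free and sulfur-limited bottles. The latter will retain nitrogen, lack sulfate and sulfide, and contain 0.01 g/L cysteine as a starting recipe. We will deoxygenate thoroughly, confirm that OD plateaus at similar values, and supply enough cellobiose to outlast the assay.

Fermented cellobiose will equal moles consumed less half the moles of glucose released. Rates per biomass will be compared by interval since arrest, without assigning a mechanism to any decline.

If nitrogen-free cells remain active throughout, we will keep that design. If both groups fade with sugar remaining, we will shorten the assay. If only nitrogen-free cells stall, we will adopt sulfur limitation.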